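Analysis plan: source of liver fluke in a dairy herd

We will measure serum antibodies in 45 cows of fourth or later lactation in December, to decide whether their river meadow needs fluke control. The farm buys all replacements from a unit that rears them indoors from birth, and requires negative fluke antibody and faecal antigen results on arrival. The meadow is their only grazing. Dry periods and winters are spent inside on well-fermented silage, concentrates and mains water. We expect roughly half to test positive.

We will report the proportion seropositive with a 95% confidence interval and attribute the infections to the river meadow.

That attribution can fail when older cows have had earlier chances of infection. Cows that grazed elsewhere as heifers can remain positive for years without evident transmission on their present pasture, probably because untreated flukes survive that long. A separate dry-cow field or fresh-cut forage also offers a competing source. Such herds need initially negative cows followed through a season before the milking-cow pasture is blamed.

These cows, however, enter the meadow uninfected and seronegative, and have no other exposure. Whether a cow acquired her flukes last summer or in her first lactation, she acquired them there. A single sampling therefore answers the question of place, and no additional follow-up group is needed.

Samples will be classified at the manufacturer's cut-off, with borderline results repeated. We will not assign a year of infection from antibody levels. If positives appear as expected, we will recommend treatment of the cows and grazing changes on the meadow.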